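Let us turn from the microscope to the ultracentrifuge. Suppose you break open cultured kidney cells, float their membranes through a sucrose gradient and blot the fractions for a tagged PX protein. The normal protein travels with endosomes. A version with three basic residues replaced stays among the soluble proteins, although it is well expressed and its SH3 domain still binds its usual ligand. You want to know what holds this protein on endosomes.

Many of you will answer lipids. But a protein floats whether it holds a lipid or another protein in that membrane, and your substitutions could have broken either contact. The SH3 control says nothing about partners of the PX domain itself.

Remember TKS5, whose so-called lipid-binding mutant combines two defects. With R42A alone, phosphoinositide binding becomes undetectable, yet the protein still associates with MT1-MMP and mostly reaches endosomes. With R93A alone, it still binds lipids but does neither of those things.

So make your three single mutants. Assay each for lipid binding and co-immunoprecipitation with endosomal candidates, including the marker you blot for. Do this with the whole protein and the PX domain alone. Choose mutants that lose just one activity, and repeat the gradient at matched protein and partner expression, calculating floated signal divided by total signal.

Then seek agreement from acute lipid depletion, and from deleting the partner's cytosolic tail in cells lacking the endogenous partner. Your domain's functions may prove inseparable. With only the triple mutant, say that attachment needs an intact domain and leave the lipid contribution open.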